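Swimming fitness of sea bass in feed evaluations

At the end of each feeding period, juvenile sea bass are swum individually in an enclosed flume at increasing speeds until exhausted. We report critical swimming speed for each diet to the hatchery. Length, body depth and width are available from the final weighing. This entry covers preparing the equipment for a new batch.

1. Compute A = π × depth × width / 4 for the bulkiest fish across all diets, because it obstructs the most flow.
2. Select a square section with side √(A/0.02), rounded up. A fish 2.4 cm deep and 1.2 cm wide needs 11 cm. This step matters most: near the conventional 10% blockage limit, altered flow and gait can lower speeds by about a fifth, despite free tail movement.
3. If pump capacity forbids this, stay below 5% blockage. Correcting for solid blocking afterwards removes little of the bias.
4. Separate the screens by four body lengths or more, so fish can burst and regain position.
5. Check compact sections against one near 2%, with matched fish, separate calibrations and one protocol. This is necessary because 5% is unproven, and the guidance derives from juvenile carp rather than bass.
6. Film from above, because a tail that beats faster without sweeping wider suggests that the walls are affecting the score.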